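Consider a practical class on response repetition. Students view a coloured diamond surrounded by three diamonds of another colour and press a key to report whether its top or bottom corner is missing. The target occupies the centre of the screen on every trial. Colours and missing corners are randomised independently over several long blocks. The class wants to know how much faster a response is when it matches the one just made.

Subtract each student's mean reaction time on repeat trials from their mean on switch trials, labelling trials before removing errors. Then report the average difference with a confidence interval across students.

More is needed when targets move and the question is whether priming follows them, because older responses may help at other positions although the latest does not. Here every target is central, so all target distances are zero and complete, graded and absent transfer make identical predictions. Independent randomisation also balances older responses across the two conditions on average. The ordinary subtraction is sufficient.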